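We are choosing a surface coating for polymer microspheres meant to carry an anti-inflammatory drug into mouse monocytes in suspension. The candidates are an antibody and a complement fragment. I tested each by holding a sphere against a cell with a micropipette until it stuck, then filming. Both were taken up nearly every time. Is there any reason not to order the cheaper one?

You held each sphere in place until it stuck. Assisted contact can flatter a coating whose particles would otherwise bind and stay outside. That happens with neutrophils, so check your monocytes before ordering.

Agitate them with dye-labelled spheres at equal coating densities, keeping uptake below its ceiling. Run chilled aliquots through a cytometer with and without a quencher that cannot enter cells. After subtracting background, take the whole monocyte population's quenched-to-unquenched mean ratio, R, and that of loose spheres, r. The coating with the higher (R − r)/(1 − r) gets more of its bound cargo inside.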